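Simplifying a medium can remove something that cells need, so that a shortage looks like an inability to respond. Cultured retinal pigment cells offer an example. Red light raises their fluorescent nitric oxide signal in clear buffer containing pyruvate, but has no detectable effect when fuel is omitted, possibly because the response depends on respiration. A blank reading may thus describe the bath more than the cells.

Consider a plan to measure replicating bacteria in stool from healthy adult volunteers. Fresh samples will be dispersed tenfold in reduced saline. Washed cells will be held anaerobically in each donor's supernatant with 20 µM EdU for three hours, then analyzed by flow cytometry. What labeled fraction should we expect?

Again an active process is being measured in a lean fluid, where lack of supplies may suppress it. The supernatant takes the place of fuel-free buffer, and EdU incorporation that of the light response. The fraction may therefore approach zero, falsely suggesting quiescent communities.

Mouse fecal bacteria show essentially no labeling under such conditions, probably because the supernatant cannot support replication. Unlike the retinal cells, they have no known single remedy such as pyruvate, but equal parts supernatant and reduced BHI broth label comparably to pure broth. For human stool, the failure is a suspicion to test. Try 0, 25, 50, 75 and 100% broth against no-EdU controls, and use the smallest proportion that approaches pure broth. The fraction obtained will measure replication potential, rather than replication within the donor.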